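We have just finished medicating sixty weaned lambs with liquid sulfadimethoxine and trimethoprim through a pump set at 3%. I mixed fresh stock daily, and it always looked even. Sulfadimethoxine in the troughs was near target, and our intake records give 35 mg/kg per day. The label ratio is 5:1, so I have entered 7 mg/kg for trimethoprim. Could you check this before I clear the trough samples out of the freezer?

Dividing by five assumes that both drugs reached the troughs equally well, and they may not have. Trimethoprim can arrive at roughly 5% of target alongside normal sulfadimethoxine, even from fresh, even-looking stock with organic diluent. Keep those samples and assay them for trimethoprim itself. Multiply each concentration (mg/L) by that interval's intake (L/kg), then add up the day. That percentage rests on little evidence, so do not correct by it. Without the assay, enter "not determined" and footnote 7 mg/kg as nominal, warning that delivery may have been much lower.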